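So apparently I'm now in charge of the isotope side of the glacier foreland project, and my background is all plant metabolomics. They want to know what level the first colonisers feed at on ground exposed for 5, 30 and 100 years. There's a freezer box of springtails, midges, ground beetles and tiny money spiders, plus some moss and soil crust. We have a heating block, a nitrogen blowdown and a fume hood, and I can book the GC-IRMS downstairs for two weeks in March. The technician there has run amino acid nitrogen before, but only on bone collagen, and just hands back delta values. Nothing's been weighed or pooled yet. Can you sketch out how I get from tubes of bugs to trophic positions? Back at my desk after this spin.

You'll sort, dry, hydrolyse and derivatise the samples, then calculate trophic position from glutamic acid (Glu) and phenylalanine (Phe) δ15N. Two weeks allows roughly 50 to 60 samples in duplicate with standards, so aim for three replicates of your six sample types at each age.

Sort by taxon and site, freeze-dry and weigh before pooling. Aim for 1 to 2 mg of dry animal, which could mean one beetle's legs, several spiders or midges, or hundreds of springtails. Start with 10 to 20 mg of moss and more crust. If material is short, sacrifice replicates before mixing taxa.

Hydrolyse in 0.5 to 1 mL of 6 M HCl at 110 °C for 20 to 24 hours, in nitrogen-flushed vials with PTFE-lined caps. Add norleucine as an internal standard, filter, defat with hexane and dichloromethane, and blow dry in the hood. Clean up moss and crust by cation exchange. Use the technician's established derivatisation, probably N-acetyl or N-pivaloyl isopropyl esters, keeping reagents dry. Include a blank, a known amino acid mixture and their collagen in each batch, and inject standards every five or so runs.

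For food chains based on C3 plants, trophic position is 1 + (Glu − Phe + 8.4)/7.6. For algal chains, replace +8.4 with −3.4. That choice shifts the answer by about 1.5 levels, and moss and crust may not behave like vascular plants, so use their measured Phe minus Glu values at each age. Midges may bring in aquatic nitrogen, so calculate predators under both baselines. Microbes count as a trophic step, which can put springtails near 3.

Spiders appear to add only about 1.9‰ rather than 7.6‰, so that equation puts them about 0.75 of a level too low. For them alone, use 2 + (Glu − Phe + 8.4 − 1.9)/7.6, with the same baseline substitutions. The 1.9‰ is uncertain, especially for web builders like money spiders, so check that they land about one level above their likely prey.

Before March, ask for a pilot day with spare beetles, springtails and moss. Phe is usually the limiting peak, so its size sets your minimum pool. If there's too little material, bulk δ15N needs less and still gives a rough ranking within sites.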